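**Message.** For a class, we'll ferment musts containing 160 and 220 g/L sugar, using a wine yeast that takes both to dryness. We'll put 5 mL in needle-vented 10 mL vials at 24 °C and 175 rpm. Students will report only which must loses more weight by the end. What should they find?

**Reply.** A stuck fermentation would be the usual fear, but your yeast finishes both musts.

Swirling a small, vented culture can change its gas exchange and hence its metabolism. In these vials it can scatter replicates and shift by-products, probably through oxygen uptake. Reports are mixed, so check that locally if you ever compare acetic acid.

Your students, though, need only the final weight loss, which is governed by the sugar consumed. Modest diversions into by-products cannot cancel a gap of 60 g/L.

Run it as planned. Multiplying sugar by 0.482 gives about 77 and 106 g/L of CO2, so expect the sweeter must to lose more, roughly 0.53 g per vial against 0.39 g.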